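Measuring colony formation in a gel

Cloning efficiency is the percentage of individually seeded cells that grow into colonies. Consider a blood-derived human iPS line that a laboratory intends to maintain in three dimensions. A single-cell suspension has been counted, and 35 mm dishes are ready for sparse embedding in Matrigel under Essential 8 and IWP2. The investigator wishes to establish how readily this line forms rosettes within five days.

The decisive step is to include albumin alongside the ROCK inhibitor at seeding. Habit from monolayer work suggests that Y-27632 will suffice, but many isolated cells in the gel die despite it, and the count understates the line's ability. Essential 8 supplies no albumin of its own.

Dissolve serum albumin in complete Essential 8 at 10 mg/mL (1%), filter-sterilise, and add Y-27632 to 10 µM and IWP2 to 2 µM. This protects cells about as well as using 10% CloneR in place of albumin and Y-27632. Mix 3,000 cells in 100 µL of it with 100 µL of Matrigel, incubate at 37°C for 30–60 minutes, and overlay with 3 mL more medium. The following day, feed without albumin, retaining the other additives. Efficiency on day 5 equals 100 × colonies / cells seeded.

These doses are working values, and findings elsewhere are mixed. Confirm the gain for each new line with triplicate dishes of the combination, either component alone, and CloneR.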